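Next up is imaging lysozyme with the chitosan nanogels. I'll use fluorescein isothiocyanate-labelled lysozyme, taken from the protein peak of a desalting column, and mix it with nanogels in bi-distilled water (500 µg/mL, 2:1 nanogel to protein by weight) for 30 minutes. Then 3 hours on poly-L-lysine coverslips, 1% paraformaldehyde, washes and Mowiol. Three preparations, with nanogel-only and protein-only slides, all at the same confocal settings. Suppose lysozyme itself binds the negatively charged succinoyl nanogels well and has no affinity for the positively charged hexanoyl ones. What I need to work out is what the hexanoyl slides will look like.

We are imaging labelled lysozyme, so let's first ask whether it behaves like the native protein. Each fluorescein removes an amino group's positive charge and adds one or two negative charges and a hydrophobic patch, which could favour a cationic, hexanoyl-bearing gel. But lysozyme starts near +8, so we would need roughly three or four dyes to cancel that. At a typical one or so, it stays positive, and distilled water barely screens the repulsion. An absorbance check of the labelling ratio would confirm this.

Free dye would be more troublesome, because it could collect in hexanoyl gels yet wash off the protein-only slide, so that control wouldn't subtract it. However, taking the desalted protein peak removes most of it. Traces might give a faint signal, but are unlikely to rival gels loaded with protein.

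The coverslip also treats our two gels differently. Poly-L-lysine attracts succinoyl particles and repels hexanoyl ones, so fewer of the latter may survive washing. That would push an already dark slide darker, but it means we should confirm that particles are present, by reflection, transmitted light or a counterstain, before citing darkness as evidence against binding.

We should therefore expect essentially dark hexanoyl slides, close to the nanogel-only and protein-only backgrounds, with perhaps a faint haze or occasional speck. Unbound lysozyme will mostly wash away. At the same settings, the succinoyl slides should show distinct bright green particles or clusters.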